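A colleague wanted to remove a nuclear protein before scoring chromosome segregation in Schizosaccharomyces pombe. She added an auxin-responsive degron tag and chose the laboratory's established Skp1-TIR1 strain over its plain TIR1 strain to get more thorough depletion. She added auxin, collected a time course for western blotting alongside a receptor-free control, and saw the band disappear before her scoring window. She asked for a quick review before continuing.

Her choice is sound. A Skp1 fusion becomes a concern when it is carried into Saccharomyces cerevisiae on the assumption that it will be stronger. In that species it can degrade targets more slowly than plain rice TIR1, while preserving their baseline better. She is working in fission yeast, where the fusion is an established way to improve depletion, so the budding yeast ranking gives her no reason to change receptors. Her blot also shows that the protein is gone in time. She should keep the strain and score segregation as planned.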